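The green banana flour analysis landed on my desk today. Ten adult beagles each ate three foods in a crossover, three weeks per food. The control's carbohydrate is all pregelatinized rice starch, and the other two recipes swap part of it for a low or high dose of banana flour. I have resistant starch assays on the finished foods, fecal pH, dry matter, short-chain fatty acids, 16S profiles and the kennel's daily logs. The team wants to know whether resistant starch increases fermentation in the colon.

Everything will be measured against the control, so what is in it? I would worry if the starch had been removed and replaced with something like 45% dextrose. That much sugar can give dogs diarrhea, probably osmotic, with high fecal pH, low fatty acids and a shifted microbiota. Any tolerated food then looks prebiotic by comparison.

But this control uses pregelatinized rice starch. There is no sugar load, so that problem doesn't arise, and I can compare against the control as usual.

1. I'll make the routine table of stool score, fecal dry matter, intake and weight change by diet. The target score is 3.5–4, where 1 is liquid and 5 is hard. Labs report mixed responses to such diets, so this table is also where anyone can check how our dogs did.
2. I'll take the doses from the finished-food assays, remembering that a ground sample may not predict what reaches the colon.
3. I'll divide each wet fatty acid concentration by that sample's dry matter fraction, and calculate butyrate as a share of the total.
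4. I'll fit pH and fatty acids with diet and period as fixed effects and dog as a random effect.
5. I'll estimate all three contrasts, low against control, high against control and high against low, with confidence intervals and adjustment for multiple comparisons.
6. I'll test the taxa under the same design, controlling the false discovery rate, and read diversity beside the clinical records, since higher need not mean healthier.

If fatty acids rise and pH falls with dose, I'll report that the flour increased fermentation, consistent with its resistant starch content. If they stay flat, I'll report no detectable effect over this range. All three diets stay in the analysis, with the rice food as the reference.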